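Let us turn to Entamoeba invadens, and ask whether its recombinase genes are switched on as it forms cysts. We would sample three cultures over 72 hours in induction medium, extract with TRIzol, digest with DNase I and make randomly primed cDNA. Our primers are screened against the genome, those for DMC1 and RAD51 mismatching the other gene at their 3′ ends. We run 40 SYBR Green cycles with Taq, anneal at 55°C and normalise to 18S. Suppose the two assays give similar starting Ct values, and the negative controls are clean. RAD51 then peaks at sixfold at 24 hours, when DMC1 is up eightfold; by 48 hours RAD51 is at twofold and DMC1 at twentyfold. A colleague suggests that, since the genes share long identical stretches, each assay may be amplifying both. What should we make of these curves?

We should read them as two genes induced on different schedules, with RAD51 peaking at 24 hours and DMC1 continuing to climb through 48.

Our colleague's suggestion would matter if the primers sat wholly within the shared stretches, but their 3′ ends mismatch the other gene. Taq extends such ends poorly and has no proofreading activity to remove them. With similar starting Ct values, neither transcript appears to have the enormous excess needed to overcome that discrimination.

The curves themselves give us a further check. If both assays were measuring the same pool, they would rise and fall together. Instead, between 24 and 48 hours, RAD51 drops to a third of its peak while DMC1 rises two and a half times. Any leakage would pull the curves towards each other, so it cannot explain their separation.

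We can therefore conclude that both transcripts increase relative to 18S during encystation, RAD51 transiently to sixfold, and DMC1 more strongly and for longer, reaching twentyfold at 48 hours.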